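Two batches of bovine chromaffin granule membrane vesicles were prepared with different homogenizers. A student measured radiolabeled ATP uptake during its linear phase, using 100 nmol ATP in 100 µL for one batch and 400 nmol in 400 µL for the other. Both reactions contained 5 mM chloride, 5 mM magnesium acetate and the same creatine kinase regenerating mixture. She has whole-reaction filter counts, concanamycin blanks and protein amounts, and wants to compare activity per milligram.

Filter counts arise from background plus transported label, so C = B + v × s × m × t, where B is the blank, v the rate, s counts per nanomole, m protein mass and t time. Rearranging gives v = (C − B)/(s × m × t).

Comparing such rates can mislead when ATP concentrations differ, because higher ATP shifts the chloride optimum upward. Here both amounts work out to 1 mM, at identical chloride, so no shift separates the reactions. Calculate v for each batch and take the ordinary ratio.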